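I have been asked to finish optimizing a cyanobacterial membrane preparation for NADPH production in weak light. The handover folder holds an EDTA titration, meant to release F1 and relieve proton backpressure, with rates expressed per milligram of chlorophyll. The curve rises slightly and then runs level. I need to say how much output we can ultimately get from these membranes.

A curve like this forms when two effects offset each other. EDTA uncouples the membranes, but it also detaches their phycobilisomes, so they catch fewer of the already scarce photons. I therefore cannot report the level stretch as a ceiling. I will strip thoroughly at 10 mM, wash into MgCl₂ buffer, and give both stripped and control membranes purified phycobilisomes until more makes no difference. That should turn a gain of around a third into roughly a doubling, which I can check against reconstituted controls uncoupled with FCCP.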